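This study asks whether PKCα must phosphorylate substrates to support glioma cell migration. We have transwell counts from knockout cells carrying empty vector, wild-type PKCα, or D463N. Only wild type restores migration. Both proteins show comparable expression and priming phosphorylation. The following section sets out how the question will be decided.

D463N's failure alone will be considered inconclusive, because it binds ATP over 1,000-fold more weakly than wild type and may lack non-catalytic functions. We will add D463H, which is equally inactive but mimics or exaggerates wild type.

Because published findings are mixed, we will verify ATP and ADP affinities by titration and follow turnover and fractionation after 0, 4, and 24 hours of 500 nM PMA.

At matched, endogenous-level expression, any rescue will indicate dispensable catalysis, with overshoot flagged as possible bypass. Failure of both, despite near-normal D463H regulation, will support a catalytic requirement.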